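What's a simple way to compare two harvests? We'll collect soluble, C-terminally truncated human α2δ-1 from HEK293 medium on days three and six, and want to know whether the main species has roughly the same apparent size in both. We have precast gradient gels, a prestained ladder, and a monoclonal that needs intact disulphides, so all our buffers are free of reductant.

You'll be comparing band positions, which calls for care if the lanes have had different chemical treatments. Treatment alone can move a band, and the movement can pass for a lost piece. With your protein, reduction can lower the band by about 20 kDa even when it's mostly uncleaved and still one chain, imitating loss of δ.

Although that shift is unexplained, it does require reduction, and none of your samples will meet a reductant. Both harvests will have their disulphides intact, so you're comparing like with like.

An ordinary non-reducing western will do. Prepare both harvests in the same SDS sample buffer, load similar amounts in adjacent lanes, and run until the region around 200 kDa is well resolved. Probe with your monoclonal, and if the bands line up, report the same apparent size.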